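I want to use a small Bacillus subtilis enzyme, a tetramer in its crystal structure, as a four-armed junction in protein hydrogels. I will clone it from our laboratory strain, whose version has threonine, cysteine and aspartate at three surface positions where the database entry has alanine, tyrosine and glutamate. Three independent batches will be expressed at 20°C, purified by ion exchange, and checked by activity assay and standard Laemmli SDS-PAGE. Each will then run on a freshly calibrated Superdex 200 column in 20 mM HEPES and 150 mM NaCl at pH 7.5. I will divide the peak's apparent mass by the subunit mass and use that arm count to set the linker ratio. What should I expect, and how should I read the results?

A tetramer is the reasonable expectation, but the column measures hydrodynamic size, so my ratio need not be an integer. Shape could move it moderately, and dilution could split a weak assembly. Those effects can make a wrong answer look right, so I should ask what independent evidence says that my particular protein has four subunits. The crystal is weak support if it was made from the database sequence. My threonine and aspartate are mild changes, but the new surface cysteine could form disulfides in air and favour another assembly. Reducing Laemmli buffer would hide those bonds, activity might survive, and all three batches could behave alike. A compact or dissociating hexamer, or a mixture in rapid exchange, might then elute near the tetramer position however fresh the calibration.

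I cannot predict which state forms, so a ratio near four will remain provisional. Before choosing a linker ratio, I will weigh the individual assemblies by native mass spectrometry, with and without DTT and over a range of concentrations. I will use the subunit count that dominates under the conditions closest to gel formation. If several species persist, I will not treat this preparation as a defined four-armed junction.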